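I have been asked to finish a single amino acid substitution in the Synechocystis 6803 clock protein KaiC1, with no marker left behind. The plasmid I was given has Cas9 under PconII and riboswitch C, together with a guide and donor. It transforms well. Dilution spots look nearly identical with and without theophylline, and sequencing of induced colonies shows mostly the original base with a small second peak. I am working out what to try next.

Those nearly identical spots stand out, because effective cutting should kill most cells. I probably have too little Cas9 for roughly twenty chromosomes, although a poor guide or escape mutations remain possible. PconII gives little editing, and C's weakness does not make it tight. I'll substitute Ptrc with its 5′ UTR, the constant region and riboswitch B, then induce at 0.25 mM theophylline. Few loci back this choice, so I'll look for healthy transformation, heavy killing and disappearance of the original peak. Adding PnrsB-driven, LVA-tagged MazF will let me remove the vector on nickel.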